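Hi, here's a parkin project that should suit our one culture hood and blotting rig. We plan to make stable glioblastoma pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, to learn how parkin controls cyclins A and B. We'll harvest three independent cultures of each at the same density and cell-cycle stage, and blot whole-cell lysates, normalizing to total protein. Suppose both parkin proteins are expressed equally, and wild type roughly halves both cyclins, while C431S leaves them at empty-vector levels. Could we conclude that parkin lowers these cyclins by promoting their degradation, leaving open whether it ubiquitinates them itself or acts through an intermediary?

Let's start with what a band measures. A cyclin is transcribed, translated, eventually destroyed, and in the meantime available for us to extract. Its abundance therefore depends on both synthesis and removal, and the blot shows their balance at harvest.

Could the halving be an artefact? Cyclins A and B vary enormously through the cycle, so a parkin-induced accumulation in G1 would lower both, but we have matched stage and density. Movement between nucleus and cytoplasm shouldn't matter in whole-cell lysates. Total-protein normalization avoids a housekeeping protein that parkin might alter, and pools average over integration sites. We can reasonably accept the decrease as real.

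Now we add C431S. It is equally expressed but has no effect, so the decrease very probably needs parkin's ligase activity. That points to something being ubiquitinated, without telling us where that substrate acts. Parkin might tag the cyclins, or remove an inhibitor of their destruction, and either would fit our proposed conclusion. But it might instead remove a transcription factor or signalling protein that sustains cyclin production. The two cyclin genes share regulatory machinery, so one such target could plausibly lower both, even at a matched stage.

If we approximate abundance as synthesis rate divided by the degradation rate constant, halving synthesis gives exactly the same band as doubling degradation. Both routes would also fail with C431S. Allowing for an intermediary doesn't rescue the claim, because the intermediary could act on either term. To separate them we need turnover, which our hood and rig can supply through a short cycloheximide chase in stage-matched cultures, with each curve normalized to its own starting level.

So we couldn't yet conclude that parkin promotes their degradation, as we would run a real risk of mistaking reduced synthesis for faster destruction. We should report that parkin lowers both cyclins in a manner dependent on its catalytic cysteine, and claim degradation only if the chase shows shorter half-lives with wild type.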